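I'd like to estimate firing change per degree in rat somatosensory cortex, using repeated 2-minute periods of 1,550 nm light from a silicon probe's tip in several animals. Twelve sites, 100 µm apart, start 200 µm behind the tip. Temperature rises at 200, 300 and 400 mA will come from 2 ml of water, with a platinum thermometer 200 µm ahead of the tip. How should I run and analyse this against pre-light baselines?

The obvious analysis is to divide the percentage change in firing at each current by the temperature rise measured in water. That works only if the recorded neurons warm as much as the thermometer does.

Your geometry makes that unlikely. Water absorbs 1,550 nm light over roughly a millimetre, so heat is deposited mainly around and ahead of the tip. The thermometer sits in that region, whereas your sites lie 200–1,300 µm behind the tip, or 400–1,500 µm from the thermometer. Heat will reach them within seconds, but a gradient persists even at steady state. As a rough estimate, the nearest sites might receive half or more of the measured rise and the farthest a third or less. If neurons warm by 1 °C while you assign them 3 °C, you underestimate their sensitivity threefold. Water also convects and lacks blood flow, so its absolute rise will not transfer exactly to cortex.

Map temperature alongside the shank at each current, preferably in cortex with a fine thermocouple at several site positions. Alternatively, use an agar phantom and a heat model including perfusion, checked against at least one measurement in tissue.

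For the recordings, hold core temperature steady, randomise the currents, allow about four minutes of cooling and interleave sham periods. Compare the last minute of illumination with the minute before onset, excluding switching artefacts and checking spike shapes and recovery. Regress the log firing ratio on each site's own temperature rise, with sites nested within animals. Use the three currents to estimate slopes within sites, since distance from the tip also tracks cortical layer.

The single water reading can support only a nominal temperature scale and will probably understate the effect per degree. Until you have temperatures at the sites, report firing change by current and position.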